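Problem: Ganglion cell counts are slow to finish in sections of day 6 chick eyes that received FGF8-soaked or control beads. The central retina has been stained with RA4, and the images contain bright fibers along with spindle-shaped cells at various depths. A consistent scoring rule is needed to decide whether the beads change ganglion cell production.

The usual rule accepts RA4-positive spindles as migrating ganglion cells, but RA4 and neurofilament-M transiently label precursors of every neuronal class. Amacrine and horizontal precursors migrate vitreally too, and by day 6 RA4 misses most ganglion cell bodies.

Restain sections matched for stage and location. At all depths, count cells that express Islet1 (or Hu C/D, used consistently) and lack Prox1. Exclude cholinergic amacrine cells by choline acetyltransferase staining, or corroborate with Brn3a. Lineage evidence is lacking, so report estimates and confirm that scored cells are AP2α-negative in both groups.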